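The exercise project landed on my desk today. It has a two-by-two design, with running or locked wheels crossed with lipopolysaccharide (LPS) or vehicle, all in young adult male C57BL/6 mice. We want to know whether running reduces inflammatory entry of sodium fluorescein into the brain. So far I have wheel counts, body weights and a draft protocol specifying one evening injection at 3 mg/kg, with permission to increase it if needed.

What I need above all is dependable leak in the sedentary LPS group. At 3 mg/kg there may be almost nothing for exercise to reduce. At 5 mg/kg I risk deaths, and if those fall unevenly between groups, I will be comparing differently selected survivors. I cannot count on finding a good single dose between them.

I will therefore amend the protocol to two intraperitoneal doses of 2 mg/kg, a day apart. Both go in under red light, one hour into the 12-hour dark period, and the vehicle groups get two injections too. Fluorescein follows 24 hours after the last dose, and I will normalize brain content to serum concentration. This schedule should make the barrier leak while sparing nearly every animal, although I cannot say why repetition works.

Support for it is thin, and other groups' experience varies. I will try a few sedentary mice against vehicle first, watching weight, humane endpoints and uptake. If leak is faint, I will inspect lighting, timing and LPS handling before touching the dose.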